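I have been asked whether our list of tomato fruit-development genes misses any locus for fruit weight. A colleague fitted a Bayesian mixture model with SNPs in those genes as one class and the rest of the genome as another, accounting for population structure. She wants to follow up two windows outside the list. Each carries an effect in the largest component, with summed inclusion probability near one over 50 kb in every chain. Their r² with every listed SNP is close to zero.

I should check linkage disequilibrium with the annotated class first, and here it is negligible. BayesRC can place effects outside even a complete annotation when they are too small to locate and outside SNPs can substitute for the causal ones. If her claim rested on thousands of tiny effects, I would simulate on our genotypes before believing it. These two effects are large, well supported and uncorrelated with anything listed, so that explanation does not apply. I will report both windows as evidence of missed loci and recommend fine-mapping as usual.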